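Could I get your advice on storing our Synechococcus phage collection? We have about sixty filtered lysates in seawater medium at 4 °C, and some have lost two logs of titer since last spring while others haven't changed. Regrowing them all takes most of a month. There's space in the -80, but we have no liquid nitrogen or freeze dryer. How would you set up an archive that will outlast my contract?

I'd make the -80 your main archive and keep the 4 °C stocks as a second copy. Cyanophages vary in how well they survive freezing, so test recovery before relying on it.

Freeze some of every lysate now, and regrow only those that are low or falling. Add sterile DMSO to 7.5% and make at least six 0.5 ml aliquots in screw-cap cryovials. Glycerol at 15 to 20% also works, but carryover feeds contaminating bacteria in the host culture. Titer before freezing and after a week, starting with about six diverse phages, including unstable ones. Thaw quickly, use each vial once, and dilute at least a hundredfold to protect the host.

For any that lose more than a log, try the other cryoprotectant or freeze infected cells. Let the phage adsorb to concentrated host for about an hour, add DMSO, freeze, and recover into fresh culture. Keep the fridge copies dark in tightly sealed glass, and titer them yearly.

Freeze the hosts too, since losing one can strand its phages. Use concentrated, healthy cells in 5 to 8% DMSO, cool at about 1 °C per minute, and confirm that they revive in dim light.

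Finally, send a duplicate set to another lab or a culture collection, and leave a named colleague the inventory, with hosts, titers, box positions and the revival protocol.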